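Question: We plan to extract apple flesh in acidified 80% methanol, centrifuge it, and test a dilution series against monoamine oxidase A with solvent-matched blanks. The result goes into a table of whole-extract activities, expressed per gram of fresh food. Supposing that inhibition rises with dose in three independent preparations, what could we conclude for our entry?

Best answer: You are taking one reading from a mixture, which misleads whenever one ingredient gets credit for the work of several. Congo red lost from a bacterial culture, for example, is scored as bound to polysaccharide, although gentamicin can also precipitate it.

Apple extracts like yours retain thaumatin-like protein, and the protein fraction inhibits this enzyme, so a claim about polyphenols would require separating it first. Your table, however, lists whole extracts, and the protein's contribution properly belongs in that figure.

Run the assay as planned. You could conclude that the extract inhibits monoamine oxidase A in vitro, and enter the dose giving half inhibition in fresh-weight equivalents.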